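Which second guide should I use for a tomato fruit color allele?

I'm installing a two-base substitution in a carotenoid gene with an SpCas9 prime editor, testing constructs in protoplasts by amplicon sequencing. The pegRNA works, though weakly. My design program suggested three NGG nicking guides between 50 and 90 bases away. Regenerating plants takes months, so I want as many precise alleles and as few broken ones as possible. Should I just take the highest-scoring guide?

Search again first, allowing NAG as well as NGG. Your three suggestions all recognize unedited DNA, so both strands can be nicked together, producing broken alleles. A PE3b guide recognizes your substitution and nicks mainly after it is written. Few NGG sites happen to lie in the right place, but SpCas9's weak recognition of NAG can be sufficient.

Paste in the edited sequence and examine the strand opposite your pegRNA protospacer. Keep 20-base targets where the substitution creates the PAM or alters the protospacer, preferably within ten bases of the PAM. Turn off any minimum-distance filter. Prefer NGG if selectivity looks equal, and keep your current guides as backups.

Evidence for NAG nicking guides is sparse and comes from mammalian work, so let the protoplasts decide. Run replicates with untreated and pegRNA-only controls, and convert precise, indel-free read fractions to (treated − baseline)/(1 − baseline). Reject guides that exceed your indel limit or fail to beat the pegRNA alone. Regenerate with the best remaining editing-to-indel ratio, or without a nick if nothing remains.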